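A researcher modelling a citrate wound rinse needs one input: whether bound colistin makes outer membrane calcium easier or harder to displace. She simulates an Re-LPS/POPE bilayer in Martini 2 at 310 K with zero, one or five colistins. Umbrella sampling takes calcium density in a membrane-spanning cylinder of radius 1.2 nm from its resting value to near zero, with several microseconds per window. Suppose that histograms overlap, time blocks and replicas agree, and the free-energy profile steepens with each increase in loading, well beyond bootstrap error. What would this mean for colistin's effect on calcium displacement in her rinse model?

Start with the quantity the rinse model needs. Citrate captures calcium in solution, so the relevant cost is that of transferring calcium from its LPS binding sites into water. A steeper profile answers that question only if emptying the cylinder performs this transfer.

Poor sampling is an unlikely explanation for the trend, given long windows, overlapping histograms and agreement between blocks and replicas. Different resting calcium densities could alter the profiles, but colistin competing for sites would tend to leave fewer ions to remove, which does not readily explain a rising cost. The steepening can be accepted as real within the simulation.

Now consider how the system can satisfy the bias. The coordinate records only how much calcium lies within 1.2 nm of an axis. An ion can leave by shifting sideways to a neighbouring phosphate, or by moving outward with its LPS still attached. Both routes avoid separating a divalent ion from a strongly anionic surface, so they may well be cheaper than release. The profile would then measure crowding, lipid rearrangement or the opening of a defect. Colistin bridging neighbouring LPS molecules could resist those motions more with each added peptide, producing exactly this trend even while weakening calcium binding. Replicas would agree because they all take the same route.

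The force field cannot settle the ambiguity. Martini 2 represents calcium as a simple charged bead, with little account of coordination or dehydration, so even true release would be described only roughly.

The result therefore means that colistin makes a local calcium-free patch harder to form in this model, and it leaves the direction of the effect on extraction undetermined. That limitation is close to certain, while lateral rearrangement is the probable, unproven cause. She should leave the rinse input unassigned and follow calcium–LPS contacts through the existing windows to see whether the ions ever detach. The input itself should come from an atomistic calculation transferring calcium to bulk water, with and without colistin.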